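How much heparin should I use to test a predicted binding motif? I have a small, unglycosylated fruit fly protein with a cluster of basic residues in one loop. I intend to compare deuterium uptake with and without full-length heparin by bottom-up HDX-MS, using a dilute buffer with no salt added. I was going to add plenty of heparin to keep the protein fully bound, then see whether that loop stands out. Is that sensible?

Start with five proteins per heparin chain and include a 30-second label. In a system like yours, even equimolar heparin can make the entire protein look protected and ruin peptide coverage, leaving your loop indistinguishable from the rest. Expect a more localized footprint and more usable peptides at 5:1 than at 2:1. Experience differs among labs, so run replicates at 5:1, 2:1 and 1:1 beside protein alone, comparing coverage and uptake. Keep 1:1 if it gives a distinct patch with good coverage. Otherwise, judge your motif at 5:1.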